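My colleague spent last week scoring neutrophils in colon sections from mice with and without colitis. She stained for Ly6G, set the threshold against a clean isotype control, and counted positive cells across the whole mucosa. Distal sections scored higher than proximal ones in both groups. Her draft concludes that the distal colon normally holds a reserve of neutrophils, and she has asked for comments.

That apparent reserve is probably epithelium. Healthy mouse colon contains very few neutrophils, but its distal colonocytes produce plenty of Ly6G RNA and protein, which proximal epithelium largely lacks. A clean isotype control cannot expose this, because the antibody is binding its real target.

She should look for continuous rows of stained cells, then repeat the staining with E-cadherin, neutrophil elastase and DAPI. After classifying the epithelium, she should accept only elastase-positive, E-cadherin-negative cells as neutrophils. Healthy distal counts should fall to nearly nothing, and the colitis group needs recounting too.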